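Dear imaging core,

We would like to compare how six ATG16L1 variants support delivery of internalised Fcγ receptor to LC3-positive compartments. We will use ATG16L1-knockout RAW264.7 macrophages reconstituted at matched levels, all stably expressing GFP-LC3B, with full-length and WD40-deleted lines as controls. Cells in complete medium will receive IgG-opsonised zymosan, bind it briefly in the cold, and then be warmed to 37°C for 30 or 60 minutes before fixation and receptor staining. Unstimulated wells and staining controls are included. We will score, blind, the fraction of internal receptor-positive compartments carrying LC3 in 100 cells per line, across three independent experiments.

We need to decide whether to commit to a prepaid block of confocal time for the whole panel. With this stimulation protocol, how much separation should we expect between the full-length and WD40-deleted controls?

Opsonised zymosan is a strong stimulus for LC3 lipidation directly on the phagosome membrane, and that route depends on the ATG16L1 WD40 domain. Ordinary autophagy largely does not, so my first concern is whether the deleted line could still deliver receptor to LC3-positive structures and close the gap. I doubt it would contribute much here. Complete medium keeps autophagy near its basal level, and a punctum under a micron across is easy to distinguish from a ring around a particle of three or four microns.

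Timing also looks reasonable. Cold binding synchronises uptake, and although LC3 recruitment is transient, 30 and 60 minutes should sample it usefully. Matched reconstitution makes expression an unlikely explanation for a difference, and your staining controls should reveal detection of the opsonising IgG.

What could change the size of the result is the meaning of a compartment. A cell might contain three phagosomes and thirty small receptor-positive endosomes. If 40% of the phagosomes carried LC3, counting every object would turn that into about 4%, close enough to chance overlap with autophagosomes to obscure the difference. I would therefore define the scored compartment in advance as a receptor-positive phagosome containing an internalised particle, with a rim of LC3 counting as positive.

On that basis, I would expect roughly 20 to 50% to be positive in the full-length line at the better time point, against about 5% or less in the deleted line. That is a separation of perhaps 15 to 45 percentage points. I am confident of the direction and of a severalfold difference, but less sure of the absolute figures, which depend on opsonisation and the scoring threshold.

Is the sampling enough for that? A hundred cells with one to three scorable phagosomes each should give a counting error of around three to five points per line in each experiment, allowing for phagosomes in one cell behaving alike. The control gap should stand well clear of that. Three experiments should also distinguish variants with severe defects from those that rescue well, although variants only five or ten points apart may remain unresolved.

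I would go ahead and book the block for the whole panel, using that scoring definition. The stimulus engages the pathway your controls differ in, and I see no reason to change the stimulation protocol.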